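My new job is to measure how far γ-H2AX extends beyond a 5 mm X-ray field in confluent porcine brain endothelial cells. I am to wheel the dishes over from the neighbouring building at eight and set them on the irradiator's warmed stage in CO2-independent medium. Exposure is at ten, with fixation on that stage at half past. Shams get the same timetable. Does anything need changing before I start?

The trolley ride would matter if it fell between exposure and fixation. Movement in that interval reduces the half-hour signal in distant brain endothelial bystanders relative to the field border.

My ride comes two hours before exposure, when there is no radiation-induced signal to disturb. The cells have time to settle and rewarm, and then they stay on one stage until fixed. I therefore have no need for a transport comparison. I will follow the timetable, subtract the sham background and plot counts against distance as usual.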